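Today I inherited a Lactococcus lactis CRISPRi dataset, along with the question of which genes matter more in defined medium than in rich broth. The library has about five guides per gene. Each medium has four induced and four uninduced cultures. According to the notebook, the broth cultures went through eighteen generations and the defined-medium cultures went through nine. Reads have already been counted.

The unequal generations need attention first. Dividing by them only works if log2 fold changes grow proportionally. A guide that bottoms out at −4.5 in both media would look twice as harmful per generation in defined medium, while knockdown lag would push the other way. A linear covariate makes the same assumption, and replicates share the bias, so small P values won't protect me.

I'll draw a smooth curve through every guide's broth fold change plotted against its defined-medium value. If it is straight with slope two, linear scaling will do. If not, I'll proceed as follows.

1. I'll convert to counts per million, average each medium's uninduced replicates into a baseline, b, and discard poorly covered guides.
2. For each induced abundance, x, I'll estimate strain doublings as n = m + log2((x + 0.5)/b), with m set to eighteen or nine.
3. I'll build one matrix, N, with guides as rows and all eight induced samples as columns, and obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess"). Both media must go in together, because the curve between them is what I'm removing.
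4. I'll rebuild induced counts as b × 2^(n* − m), rescale to each sample's original read total and round, leaving uninduced counts alone.
5. I'll replot, since LOESS may remove the scale difference too. With a slope near two, exposure will be generations of induction (zero if uninduced), centered and scaled. With a slope near one, it will be an induction indicator, so I don't correct twice.
6. I'll fit ~ condition * exposure in DESeq2 and test the interaction with lfcThreshold=1 and adjusted P below 0.05, remembering that the threshold's units follow the exposure coding.

Interactions should then center on zero at every depletion level, with few ribosomal hits. Guides at the count floor in both media remain uninterpretable.

The correction is unbenchmarked and assumes most similarly depleted guides behave alike across media, so it could hide a global difference. Its scores are relative, and I'll need individual mutants for confirmation and actual growth rates. Next time I'll ask for matched generations.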